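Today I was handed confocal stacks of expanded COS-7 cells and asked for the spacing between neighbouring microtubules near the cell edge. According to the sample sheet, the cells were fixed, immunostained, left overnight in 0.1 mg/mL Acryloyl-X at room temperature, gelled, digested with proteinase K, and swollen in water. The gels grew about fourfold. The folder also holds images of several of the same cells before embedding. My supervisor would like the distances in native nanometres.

Before using one scale factor, I should ask whether anything held the structures back while the gel swelled. The overnight incubation catches my eye, because long anchoring does that with methacrolein. Used separately at 0.1% and 37 °C, it works best for about 7–10 minutes, and hours of it leave dense objects such as centrioles about a third smaller.

These cells, however, were anchored with Acryloyl-X. Overnight treatment followed by proteinase K is routine for that reagent, and the methacrolein timing gives me no grounds to change it. Cutting it to minutes could simply cost us label.

So I will do the ordinary analysis. I will register the before and after images using rotation, translation, and uniform scaling, take the expansion factor from that fit, and look at the residual distortion as I always do. Next I will draw intensity profiles across neighbouring microtubules, measure the peak-to-peak distances, and divide by the factor. I will summarize the spacings per cell and send them on without any further correction.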